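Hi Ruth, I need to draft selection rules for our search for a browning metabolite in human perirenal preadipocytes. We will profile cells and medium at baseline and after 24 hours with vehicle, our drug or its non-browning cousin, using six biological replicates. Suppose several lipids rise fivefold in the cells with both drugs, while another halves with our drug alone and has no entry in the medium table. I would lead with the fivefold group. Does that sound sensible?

A quick report would name the fivefold lipids as leads and dismiss your most promising candidate. The cousin raises those lipids without causing browning, so their increase is not specific to the effect you want.

The halved lipid is specific. In cultured human preadipocytes, a metabolite can decline inside treated cells, increase in the medium, and still reproduce browning when added. An empty medium entry does not count against it, since intensity thresholds remove weak but real peaks.

Write the rules this way. Control the false discovery rate, and exclude medium ingredients and changes driven by medium alone. Prioritize metabolites changed in either direction by your drug but not by the cousin (Tukey test, p < 0.05). Then inspect their raw medium traces, including signals below the threshold.

Specificity sets the order of testing, and adding the compound decides whether it is active. If your readings come out as supposed, titrate the halved lipid first, scoring browning against vehicle and your drug and measuring viability at every dose.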